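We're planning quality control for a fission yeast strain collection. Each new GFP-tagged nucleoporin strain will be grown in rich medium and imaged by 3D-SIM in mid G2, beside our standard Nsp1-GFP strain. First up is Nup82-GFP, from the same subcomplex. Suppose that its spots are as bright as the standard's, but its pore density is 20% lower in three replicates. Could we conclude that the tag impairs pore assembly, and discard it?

Your pass mark is set with one label and applied to another. That works only if all harmless labels give the same reading. Where they don't, an ordinary difference between reporters gets scored as damage.

Pore counting in fission yeast is such a case. Different nucleoporin markers give reproducibly different numbers, and being equally bright or belonging to one subcomplex doesn't make two of them agree. The reason hasn't been worked out. Your result would show that Nup82-GFP yields fewer detected spots per area in your pipeline. It wouldn't establish that the cells have fewer pores or that the tag is defective, so you might be throwing away a useful strain.

Give each marker its own wild-type baseline, measured over independent replicates beside the standard, and record the marker with the number in your catalog. Users should compare their conditions with a control carrying that same tag.

To ask whether tagging Nup82 really reduces pore density, hold the counting marker constant. Put Nsp1-mCherry, for example, into cells with and without Nup82-GFP, and count only the red spots, at the same stage and with fixed settings. Divide each density by the mean of the Nsp1-mCherry-only control from the same experiment, and see whether that ratio stays below one across replicates.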